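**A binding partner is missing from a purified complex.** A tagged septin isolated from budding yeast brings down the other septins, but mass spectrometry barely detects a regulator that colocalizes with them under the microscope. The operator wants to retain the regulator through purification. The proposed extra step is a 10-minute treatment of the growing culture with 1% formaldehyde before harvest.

**First remedy.** Most people would try this standard fixation first, and here it is the right choice.

**Reasoning.** The same dose causes trouble when applied to proteins already purified into solution, where it can produce aggregates and disorder filaments within minutes. Those preparations need BS³ or a brief exposure to 0.1% formaldehyde. In this protocol, however, the reagent is added to the culture, so the septins react inside intact yeast. Cells tolerate the treatment, probably because their crowded interiors restrict protein movement. There is no reason to adopt the lower dose, and BS³ would not cross the plasma membrane.

**Procedure.** Bring the culture to 1% formaldehyde and swirl for 10 minutes at room temperature. Quench with 125 mM glycine for 5 minutes, collect the cells and wash them in cold buffer. Break them open and purify the tagged septin as before. Process an untagged strain in parallel, and look for repeatable enrichment of the regulator over that background.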